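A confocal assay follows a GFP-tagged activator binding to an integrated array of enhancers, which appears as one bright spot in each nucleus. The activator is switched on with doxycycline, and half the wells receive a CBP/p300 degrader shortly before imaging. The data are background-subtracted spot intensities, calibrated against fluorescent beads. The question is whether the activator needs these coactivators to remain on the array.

First make nuclear activator abundance equal between conditions, adjusting doxycycline separately if necessary. The reason follows from how a spot forms.

Below saturation, intensity is approximately S = k × A × b, where k is detection efficiency, A is nuclear abundance and b is binding per molecule. Taking each ratio as degrader over vehicle gives:

S ratio = k ratio × A ratio × b ratio.

Beads, like spike-ins in ChIP, deal only with k. Equal doxycycline does not guarantee an A ratio of one, because a short loss of CBP/p300 can boost transgene output. If abundance doubled while binding halved, the spot would look untouched.

Dividing by A is tempting, but saturation or cooperativity breaks the proportionality. The A ratio must therefore be brought to one at the bench:

1. Measure nuclear activator by quantitative immunoblot on the imaging schedule.
2. If levels differ, run a doxycycline series with degrader and select the dose matching vehicle.
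3. Image at those doses, verifying abundance and depletion in sister wells.

A dimmer spot now indicates weaker binding.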